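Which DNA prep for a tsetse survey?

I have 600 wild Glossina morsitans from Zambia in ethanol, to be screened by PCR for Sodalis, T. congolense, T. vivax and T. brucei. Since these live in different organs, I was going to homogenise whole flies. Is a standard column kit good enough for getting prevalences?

Best answer: Columns are fine, but load only the head plus proboscis. Abdomens inflate prevalence because trypanosome DNA from blood meals reportedly persists there for up to eight days, versus 24 hours in heads. That single extract covers all four targets, using ITS1 PCR for trypanosomes and haemolysin PCR for Sodalis. Even T. brucei appears far more often than dissection would lead you to expect. Treat positivity as a proxy that misses midgut-only infections and cannot establish transmissibility. Those timings are preliminary, so save the abdomens and compare a subset.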